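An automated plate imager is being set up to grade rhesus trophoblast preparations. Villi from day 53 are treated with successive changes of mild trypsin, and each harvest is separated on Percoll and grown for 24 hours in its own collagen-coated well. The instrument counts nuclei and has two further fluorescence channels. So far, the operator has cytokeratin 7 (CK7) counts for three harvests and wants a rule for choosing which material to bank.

Each harvest samples only what trypsin frees during that interval. Three harvests therefore cannot show what remains in the villi.

Let a well contain T cells with CK7 alone, D with CK7 and vimentin, S with vimentin alone, and U with neither. Its nuclear count is N = T + D + S + U.

The CK7 channel reports C = T + D. Thus C/N overstates purity by D/N, and a vimentin channel is needed to obtain:

Purity = 100 × (C − D)/N.

If fraction f of a harvest was plated and the whole well imaged, usable yield is (C − D)/f.

Early on, D can be about half of N. Later, D tends to shrink and T grows substantially, while S stays small after Percoll and plating. Both purity and yield then favor late harvests.

Accordingly, extend collection to eight rounds, making rounds 4–8 agitated 30-minute digests in 0.2% trypsin at 37 °C. Bank productive harvests that reach 90% and thaw well. The exact transition is unknown, so locate it well by well, stopping when yield falls or S/N rises.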